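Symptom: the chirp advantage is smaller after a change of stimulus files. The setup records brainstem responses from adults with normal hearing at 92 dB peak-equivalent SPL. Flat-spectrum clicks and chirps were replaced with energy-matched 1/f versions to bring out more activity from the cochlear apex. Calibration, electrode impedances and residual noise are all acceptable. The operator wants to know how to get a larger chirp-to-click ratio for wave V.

Return to white spectra before adjusting the sweep. Loud chirps shrink basal responses while realigning them, probably by staggering on- and off-frequency excitation at one place. Extra bass increases this loss without improving percentage apical gain.

Evidence is limited, so confirm it locally. Record clicks and chirps unmasked and with matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. Subtract successive responses, align each pair, and integrate absolute wave-V amplitude. Calculate 100 × (chirp − click)/click per band. Negative basal values indicate a loss that realignment alone cannot produce.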